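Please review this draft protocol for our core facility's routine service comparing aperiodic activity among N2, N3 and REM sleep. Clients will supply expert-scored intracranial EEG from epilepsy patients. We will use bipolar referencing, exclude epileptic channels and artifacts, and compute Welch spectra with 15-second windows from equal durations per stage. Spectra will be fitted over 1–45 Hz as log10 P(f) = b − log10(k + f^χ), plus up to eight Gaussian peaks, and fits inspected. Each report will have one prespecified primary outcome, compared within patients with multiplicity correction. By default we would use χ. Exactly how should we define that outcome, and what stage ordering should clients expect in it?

Let's start with what could move the result. Fifteen-second windows give about 0.07 Hz resolution, ample for a 1 Hz lower limit. Equal durations give comparable precision, within-patient comparisons largely cancel electrode differences, and the exclusions and fitted peaks deal with most epileptic activity and spindles.

The larger issue is what χ means once we include k. The curve bends at a knee frequency of k^(1/χ), and χ describes the slope only well above that knee. If knees stayed below 1 Hz, the distinction would hardly matter, but intracranial knees can reach 10 Hz or more and shift with sleep stage.

Suppose we draw an N3 curve with a 1 Hz knee and χ = 3. It falls about 4.7 log units across our 1.65 decades, an average steepness of 2.8. Now we draw a REM curve with a 10 Hz knee and χ = 4. It falls about 2.6 log units, averaging 1.6. In this illustration, REM is steeper by a whole unit in χ, yet flatter by more than a unit overall. That is as large as any stage effect we would expect, and inspection would not flag it because both fits could be excellent.

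Physiologically, broad low-frequency power is greatest in N3, intermediate in N2 and least in REM, which predicts the overall tilt but does not fix the high-frequency slope. From memory, REM can be the steepest stage at the top of this band. Reporting χ as general steepness therefore carries a real risk of handing clients an apparently reversed result.

We should keep the model but define the primary outcome as the average steepness of its aperiodic component, S = [log10(k + 45^χ) − log10(k + 1)]/log10(45). We calculate S per channel and stage, then average over the same channels within each patient, leaving χ and knee frequency as descriptive values. Clients should typically expect N3 > N2 > REM in S, with individual and regional exceptions, and should not expect that ordering to hold for χ.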